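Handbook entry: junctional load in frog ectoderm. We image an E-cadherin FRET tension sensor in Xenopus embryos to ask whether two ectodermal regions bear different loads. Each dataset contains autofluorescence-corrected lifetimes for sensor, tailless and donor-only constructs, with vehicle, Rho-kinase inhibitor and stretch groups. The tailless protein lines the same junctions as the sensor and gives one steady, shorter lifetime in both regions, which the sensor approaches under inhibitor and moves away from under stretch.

Pulling on a tension module lowers FRET, so a construct missing an anchor normally has a shorter donor lifetime than the loaded sensor. That baseline becomes unsafe when the control mislocalises, varies regionally or reads longer than the sensor, as can happen at the mouse nuclear envelope. Ours is junctional, steady and shorter, and relaxation moves the sensor towards it. Use it as usual.

1. Average the corrected lifetimes by region within each embryo, because junctions from one animal are not independent.
2. Subtract the tailless mean from each sensor value. This expresses the reading relative to the unloaded reference.
3. Compare regions, pairing values within embryos to remove variation between animals. A larger excess lifetime indicates more tension.
4. Show the inhibitor group alongside. A remaining gap is acceptable, since inhibition may be incomplete.
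5. If efficiencies are wanted, calculate E = 1 − τ(sensor)/τ(donor-only), because donor-only defines zero FRET.
6. Report relative tension, since these references supply no piconewton scale.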